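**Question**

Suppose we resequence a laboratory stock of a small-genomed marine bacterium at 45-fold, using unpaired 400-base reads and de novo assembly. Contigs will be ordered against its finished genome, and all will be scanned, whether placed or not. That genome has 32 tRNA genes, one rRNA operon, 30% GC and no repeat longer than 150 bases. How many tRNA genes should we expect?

**Model answer**

Random sampling gaps are the obvious concern, but 45-fold coverage makes them unlikely.

The count follows a reconstruction step, and such steps can consistently omit certain sequences, much as primers that favour a related parasite hide Hepatozoon in mixed reptile infections. In assembly, the omission requires repeats that reads cannot bridge. These cost E. coli K-12 whole tandem arrays and most rRNA-operon tRNAs, leaving about 46 of 86 genes even with extra coverage.

This genome has no such repeats. Its longest is well under a read, and its single rRNA operon is unique sequence. Nothing is discarded before scanning, either. We should therefore expect about 32 genes, and use the finished genome's count as the benchmark without any deduction.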